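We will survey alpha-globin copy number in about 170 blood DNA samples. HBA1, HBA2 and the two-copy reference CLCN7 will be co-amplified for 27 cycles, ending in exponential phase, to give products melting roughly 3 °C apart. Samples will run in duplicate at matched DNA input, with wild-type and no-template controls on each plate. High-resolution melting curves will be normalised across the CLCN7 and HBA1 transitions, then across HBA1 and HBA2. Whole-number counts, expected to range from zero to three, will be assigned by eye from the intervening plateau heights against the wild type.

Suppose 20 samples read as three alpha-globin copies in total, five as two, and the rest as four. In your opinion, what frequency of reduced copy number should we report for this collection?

Each template molecule goes through the same rounds of melting, priming and extension as its neighbours in the tube. Because cycling stops in exponential phase, the products still reflect their starting proportions, with efficiency differences largely shared by the wild-type control. Any wait before melting leaves them as stable duplexes. On heating, each releases its dye in turn, so the plateau between transitions records relative abundance.

The main concern is whether the eye could misjudge that plateau. With idealised equal signals, losing one of two copies changes a product's share of the normalised drop from one half to one third. A wrong call would need a shift of roughly eight percentage points, which should comfortably exceed the scatter between duplicates at matched input. Two versus three copies is a closer distinction, but neither counts as a loss. Losing one copy of both genes leaves their mutual ratio unchanged, but the CLCN7 comparison reveals it. Visual calling is therefore unlikely to alter the total appreciably.

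Taking the collection as 170, the frequency to report is 25/170, or about 14.7% of samples (95% confidence interval roughly 10–21%). This comprises 11.8% with three copies and 2.9% with two.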